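Inactive tetanus toxin is meant to show how fly larvae behave when their neurons have not been silenced by the active form. Yet it can weaken their attraction to pheromones, possibly through indirect toxicity, so the full deficit is underestimated.

Bare steel is meant to show how virus survives without an antiviral coating. During prolonged wet contact, however, steel alone can remove most recoverable virus, and the coating gets little credit. In both cases, only a third, unaffected group reveals the problem.

Exercise.

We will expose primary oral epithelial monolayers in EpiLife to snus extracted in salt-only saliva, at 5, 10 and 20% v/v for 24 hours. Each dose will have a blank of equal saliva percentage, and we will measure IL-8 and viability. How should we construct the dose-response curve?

Solution. The comparator grows with the dose, so any activity it has will conceal most at the top. Saliva is our inactive toxin or bare steel, and dividing by its blanks could flatten or even reverse a real trend.

Indeed, across 5–20%, this saliva can raise IL-8 progressively, to roughly 15-fold, in cells of normal viability. The figure is provisional and the mechanism unknown. First compare 1–20% blanks with medium alone, and select the highest within a preset tolerance, changing vehicle or model if none passes. Hold total saliva at that level for every dose. Plot extract divided by blank, and report absolute concentrations and blank divided by medium beside it.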